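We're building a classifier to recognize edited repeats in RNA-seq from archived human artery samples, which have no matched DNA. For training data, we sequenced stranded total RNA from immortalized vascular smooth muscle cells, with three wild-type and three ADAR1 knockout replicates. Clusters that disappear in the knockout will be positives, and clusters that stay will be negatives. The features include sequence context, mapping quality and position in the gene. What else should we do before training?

Rebuild the negative class first. Your knockout retains ADAR2, which can keep up something approaching half of clustered Alu editing, across most edited transcripts and mainly within introns. Many of your negatives could be real, and the model could learn that intronic editing is noise. Cross-validation would hide this because the held-out labels share the mistake.

Knock out ADAR2 in the ADAR1-null line and sequence all three genotypes with one protocol. Then prepare the labels this way.

1. Pool the wild-type reads and combine same-type mismatch regions lying within 100 nucleotides. Start with at least five sites per cluster. A model trained on these will need separate testing on isolated sites.
2. Build C-to-T and G-to-A clusters by the same rules. Tighten your filters if these controls exceed a few percent of the output.
3. Measure E = G/(A+G) over each candidate's reference adenosines in every genotype. Give no label where coverage is poor.
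4. Assign a positive label when 1 − E(double)/E(wild type) ≥ 0.85, even if ADAR1 loss alone did nothing. Assign a negative label when the double knockout leaves E about the same. Withhold everything between from training.
5. Store [E(wild type) − E(single)]/[E(wild type) − E(double)] as ADAR1 dependence. Examine it separately in introns and untranslated regions, and confirm that the model recovers positives with low dependence too.

Not every lab finds a large residual, and cells with little ADAR2 may have hardly any. Check yours by running discovery on each knockout by itself. The surplus of A-to-G over control clusters in the single knockout shows how much real editing threatened your original negatives. The double knockout should show no surplus.

If you must train now, use reproducibly reduced clusters as ADAR1-dependent positives, and only demonstrated variants or misalignments as negatives. Leave other persistent clusters unlabeled, and quote precision with them counted once as right and once as wrong.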